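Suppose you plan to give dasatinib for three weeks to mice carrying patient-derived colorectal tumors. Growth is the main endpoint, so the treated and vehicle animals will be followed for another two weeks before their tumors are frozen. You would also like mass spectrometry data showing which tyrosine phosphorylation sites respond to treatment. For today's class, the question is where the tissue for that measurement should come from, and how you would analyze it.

A tumor can show reduced phosphorylation of a drug's targets weeks after the last dose. In chemotherapy-resistant triple-negative breast cancer xenografts, three weeks of dasatinib leaves Src family kinases, their substrates, DDR1 and ephrin receptors less phosphorylated than in controls one to three weeks later. Many of you would have looked up the short half-life, written off the endpoint tumors and ordered more mice. You could be throwing away the tissue you need.

Our tumors are colorectal, so we keep them all and begin with a small immunoblot. Run a few late treated tumors next to vehicle tumors of similar size. Probe Src phosphorylated at Y419, total Src, and the phosphorylated and total forms of one substrate, such as paxillin. Divide each phosphorylated signal by its total.

That blot decides whether to invest in the full profile, which goes like this. Take three to five flash-frozen tumors per arm from each model, noting the days since dosing. Digest the protein and label the peptides with isobaric tags. Enrich first with phosphotyrosine antibodies and then by metal affinity. Save the immunoprecipitation supernatant, because its channel medians give you the loading correction. Within each model, express every site as log2(intensity / mean vehicle intensity), test treated against vehicle, and apply the Benjamini–Hochberg correction. Look for dasatinib targets and their substrates falling together, and run kinase enrichment on the decreased phosphoproteins to see whether the pattern fits the drug. Before you call it ongoing inhibition, account for tumor size, protein abundance and cell composition.

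So how do you act on the blot? If the totals drop along with the phosphorylated forms, suspect a change in abundance or in the mix of cells. If nothing drops, collect tumors within hours of a dose. If the ratios drop, send your two-week tumors for profiling.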